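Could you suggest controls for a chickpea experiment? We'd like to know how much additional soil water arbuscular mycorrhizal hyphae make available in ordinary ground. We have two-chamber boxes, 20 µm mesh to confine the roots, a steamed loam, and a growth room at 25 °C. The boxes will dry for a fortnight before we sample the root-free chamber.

Choose controls that account for the partition, since ordinary ground has none. When equipment restricts a flow, relieving the restriction is easily mistaken for improving on nature. Uninoculated boxes alone could leave water stuck in the far chamber and exaggerate what hyphae do for chickpeas.

Even well-packed mesh can partly disconnect drying loam, probably because the soil pulls away, and hyphae may only repair the connection. So keep the uninoculated boxes, and add two sets of fungus-free cores at the same density, one with mesh across the middle and one without. Saturate both and let their tops evaporate while you record weights and potentials 1.25 cm above and below the middle.

Sample both chambers at harvest. From root-side moisture, the core readings and a retention curve, predict far-side moisture each way. Uninoculated boxes should fit the mesh baseline, and inoculated ones must dry past the other to suggest additional water.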